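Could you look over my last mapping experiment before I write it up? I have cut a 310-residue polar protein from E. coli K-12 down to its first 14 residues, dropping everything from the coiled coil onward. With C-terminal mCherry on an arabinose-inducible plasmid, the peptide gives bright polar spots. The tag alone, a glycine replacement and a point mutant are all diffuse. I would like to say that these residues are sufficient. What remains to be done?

Find out whether the peptide still localizes on a strictly monomeric tag. There is evidence, though still thin, that mCherry self-associates enough to replace a deleted coiled coil. Your controls would be diffuse either way, so they establish only necessity.

Keeping your linker and C-terminal placement, make three superfolder GFP fusions: monomeric V206K, dimerizing V206A and dimerizing N149Y. Include each free tag, plus the full-length protein with V206K to confirm that it localizes unaided. Adjust arabinose until a blot shows intact fusions at similar levels, because crowding promotes pairing. Then score the fraction of fluorescent cells with spots, using about 100 cells from each of three cultures.

If V206K gives spots, your peptide needs no added dimerizer. If only the two dimerizing fusions do, with free tags diffuse, write "sufficient when dimerized" and try rescuing V206K with a leucine zipper. If only mCherry does, report an unexplained tag dependence. Should you submit before doing this, state that a dimerization requirement remains unresolved.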